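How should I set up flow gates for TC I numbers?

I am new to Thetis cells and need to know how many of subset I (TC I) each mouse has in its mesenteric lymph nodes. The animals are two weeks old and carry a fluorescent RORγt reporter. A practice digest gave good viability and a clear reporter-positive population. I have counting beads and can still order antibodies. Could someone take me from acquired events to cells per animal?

Best answer: The biggest decision is to leave that reporter-positive population out of your gating hierarchy. TC I have the lowest RORγt of the four Thetis subsets, and in samples like yours you should expect nearly half to look reporter-negative. Identify them by surface markers instead.

1. Note what fraction of each suspension you stain, and add a known number of beads before acquisition.
2. Gate live single cells, then CD45+ cells.
3. Dump cells positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, along with Siglec-F-high cells.
4. Drop CXCR6+ cells to get rid of lymphoid tissue inducer cells.
5. Draw an MHCII-high gate on everything left. Back-gating reporter-positive TC I helps you place its edge.
6. Gate NCAM1+ cells against a fluorescence-minus-one tube, leaving conventional dendritic cells behind. This whole gate is your TC I population.
7. Compute total TC I = gated events × (beads added ÷ beads acquired) ÷ fraction of the sample stained.

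Now plot the reporter inside that last gate, with a mouse lacking the reporter to define background. Half or slightly more should be positive. If virtually all are, look for a forgotten RORγt parent gate. AIRE expression in the negative cells is supporting evidence that they are TC I, and sorting them for sequencing is more convincing.

Give the total and the positive and negative fractions for every mouse. Doubling the positive count is unsafe, since a treatment might shift RORγt expression while numbers stay constant.

Swapping markers will not rescue the conventional approach. RORγt-Cre fate mapping fails to label most reporter-negative TC I, and an antibody is unlikely to detect so little protein. PRDM16 is low or absent, CD11c is variable, and AIRE is shared with TC III.

The size of the loss is known for only one reporter in two-week mesenteric nodes, so validate before moving to other organs, ages or inflamed mice. You can still gate on RORγt for TC II–IV, or to match published counts under the label "RORγt+ TC I".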